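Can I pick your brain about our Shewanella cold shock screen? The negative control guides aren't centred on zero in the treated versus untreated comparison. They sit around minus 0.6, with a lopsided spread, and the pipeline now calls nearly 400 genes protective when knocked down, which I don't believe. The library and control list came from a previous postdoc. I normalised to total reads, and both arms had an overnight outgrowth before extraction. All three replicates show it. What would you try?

I'd suspect normalisation first. A few strains taking over during outgrowth push everything else down, although that alone wouldn't explain the lopsided controls.

1. Check the read share of the top 20 guides in each arm, then renormalise to the control median.
2. Remap the inherited controls to your genome and plasmids, including PAM-adjacent seed matches. If the same guides form the tail in every replicate, some may be active. Count template-strand matches too, since even their mild knockdown can affect fitness at dosage-sensitive genes such as ribosomal ones. Remove controls with plausible targets and rerun, or use guides against neutral genes instead.
3. Plot gene scores against untreated fitness, using an inoculum sample if available. A strong trend suggests growth effects, calling for shorter outgrowth with matched doublings.

Check the contrast direction too. If protective means enriched, recentring the controls upwards could increase your 400 hits.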